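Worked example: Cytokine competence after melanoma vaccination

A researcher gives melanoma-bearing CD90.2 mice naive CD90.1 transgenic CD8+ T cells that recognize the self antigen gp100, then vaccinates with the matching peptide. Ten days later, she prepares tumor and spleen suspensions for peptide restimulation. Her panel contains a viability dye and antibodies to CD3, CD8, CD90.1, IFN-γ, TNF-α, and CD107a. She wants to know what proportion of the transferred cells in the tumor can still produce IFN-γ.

A proportion is only as reliable as its denominator. When recently primed, self-reactive tumor cells are counted with tetramer, sparse or low-affinity receptors can leave some unstained even though strong stimulation still draws IFN-γ from them. Dividing producers by tetramer binders then overstates function.

Here, the cells are identified by CD90.1. Antibody binding to this marker does not depend on the antigen receptor, and marker and cytokine are read on the same cell. The producers are a true subset of the counted population, so the ordinary calculation is correct.

1. Perfuse before removing tumors, to limit the contribution of circulating donor cells. Process spleen with the same digestion, so that handling affects both tissues alike.
2. Incubate each suspension with about 1 µg/mL peptide for five hours, with CD107a antibody present from the start. Add brefeldin A and monensin after the first hour. Prepare a matching well without peptide.
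3. Stain for viability and surface markers, then fix, permeabilize, and stain for cytokines.
4. Gate live, single CD90.1-positive cells. Retain CD3-low and CD8-low events, since activation lowers both markers.
5. Calculate 100 × (IFN-γ-positive donor cells ÷ all donor cells), and subtract the corresponding percentage from the well without peptide.
6. Report this value for each mouse, with tumor beside spleen, and give the number of donor events collected.

The result is the percentage of recovered donor cells able to make IFN-γ under strong stimulation, which answers the researcher's question. It needs no tetramer comparison or adjustment. Should she also want to know how vigorously those cells respond, the same files provide IFN-γ intensity, TNF-α coproduction, and CD107a exposure for comparison with spleen.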